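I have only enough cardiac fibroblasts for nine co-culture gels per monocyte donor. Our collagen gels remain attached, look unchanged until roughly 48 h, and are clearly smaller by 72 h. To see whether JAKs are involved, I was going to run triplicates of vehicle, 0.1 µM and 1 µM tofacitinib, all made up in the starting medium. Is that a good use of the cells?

Spend those gels on two addition times. Run vehicle, 1 µM at 0 h, and 1 µM first added at 24 h. Starting-medium tofacitinib can miss a nearly complete block that appears when the first day is drug-free, so your layout risks a false negative.

Spike the existing medium, match vehicle at both times, and make delayed drug versus vehicle your main comparison of 72 h area loss within donors. The best hour is not established. If nothing changes, verify phospho-STAT3 suppression and shift the addition time in your next batch.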